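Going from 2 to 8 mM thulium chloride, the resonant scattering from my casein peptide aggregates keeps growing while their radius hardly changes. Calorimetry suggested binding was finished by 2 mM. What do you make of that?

Most likely the aggregates keep taking up thulium after the strong sites fill, either at weaker sites, such as carboxylates, or possibly as accumulated unbound salt, which background subtraction won't remove. Calorimetry can miss uptake that produces little heat, and the extra ions needn't change the radius.

You could also be making more aggregates, or denser ones, of the same size. Compare the resonant to nonresonant amplitude ratio across doses. A rising ratio means more Tm per peptide, bound or not, while both growing in proportion means more aggregated material. If the increase is flat in q, suspect fluorescence or mismatched free Tm, and use energies below the edge with each sample's supernatant as background.

To confirm, measure Tm and peptide in washed and unwashed pellets at 2 and 8 mM, correcting the unwashed ones for trapped liquid. An increase that survives washing favors binding. If you fit a bound ratio, allow a separate TmCl3 phase and count only the peptide phase's Tm, checking against the washed pellets because scattering can't uniquely divide the two. Check pH too, since adding thulium chloride can lower it.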